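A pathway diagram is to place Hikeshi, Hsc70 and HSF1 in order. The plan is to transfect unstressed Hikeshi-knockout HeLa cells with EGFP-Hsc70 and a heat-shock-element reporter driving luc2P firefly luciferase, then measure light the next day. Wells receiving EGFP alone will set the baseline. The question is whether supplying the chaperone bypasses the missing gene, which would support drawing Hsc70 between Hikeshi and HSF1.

Hsc70 must reach the nucleus to suppress this reporter, and these cells lack its import carrier. A bypass therefore needs another entrance. Adding a nuclear localization signal (NLS) makes EGFP-Hsc70 strongly reduce the light, whereas the plain fusion increases it. Light reflects both transcription and enzyme survival, and luciferase is an HSP70 client, so that increase could come from either. Titrate NLS-Hsc70 and measure HSPA1A and DNAJB1 transcripts. If only the light drops, leave the order unassigned. If the transcripts drop too, draw nuclear Hsc70 between Hikeshi and HSF1.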